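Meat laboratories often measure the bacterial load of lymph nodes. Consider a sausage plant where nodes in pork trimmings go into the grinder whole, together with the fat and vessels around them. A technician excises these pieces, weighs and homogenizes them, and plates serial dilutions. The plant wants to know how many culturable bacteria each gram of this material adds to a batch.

Ordinary plate counting answers this question. Node homogenates mislead when colonies are taken as proof of entry into lymphoid tissue, because bacteria on the capsule and in attached vessels also grow. Such a claim requires counting by compartment in stained sections. Here, however, the entire piece goes into the sausage, so its bacteria contribute wherever they sit, and no sectioning is needed. Divide the colonies by the volume plated, multiply by the dilution factor and total homogenate volume, and divide by the sample mass. Report colony-forming units per gram.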